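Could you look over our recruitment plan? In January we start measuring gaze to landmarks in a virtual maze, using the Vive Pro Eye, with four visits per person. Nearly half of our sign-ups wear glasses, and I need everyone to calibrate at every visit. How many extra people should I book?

At every fitting, fold down the headset's bottom rubber flaps and check that the glasses have not pushed them back. They can cover the infrared illuminators even when the wearer sees perfectly well. Prewarm the headset too, as January cold encourages fog. If calibration fails, remove it, check both things, and try again.

Handled this way, glasses wearers generally calibrate. How many failures this prevents is unknown, so pilot the routine before choosing a number of extras. Keep landmark regions generous, since accuracy and precision will still suffer with glasses.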